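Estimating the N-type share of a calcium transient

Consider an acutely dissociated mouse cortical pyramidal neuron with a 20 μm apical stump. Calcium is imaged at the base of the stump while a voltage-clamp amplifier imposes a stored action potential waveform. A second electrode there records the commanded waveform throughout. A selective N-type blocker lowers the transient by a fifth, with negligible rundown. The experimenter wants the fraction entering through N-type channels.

Use 1 − drug/control, and report an N-type share of about 20% for this waveform.

Subtraction becomes unreliable when a freely generated spike changes under the drug. In mouse layer-5 proximal dendrites, T-type blockers can lower the spike, while N-type block can broaden it by reducing BK potassium current. Those effects vary among preparations and laboratories, so check local voltage whenever cells fire unclamped.

Here, the amplifier fixes the waveform, and the second electrode confirms it at the imaging site. The remaining channels experience the same voltage before and after block, so ordinary subtraction holds.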